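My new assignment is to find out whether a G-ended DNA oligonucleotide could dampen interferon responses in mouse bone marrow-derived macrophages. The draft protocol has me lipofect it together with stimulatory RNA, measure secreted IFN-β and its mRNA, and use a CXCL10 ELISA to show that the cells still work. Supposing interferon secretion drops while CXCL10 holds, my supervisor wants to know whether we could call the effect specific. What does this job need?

The weak point is asking one secreted protein to certify the whole cell. In human THP-1 cells lipofected with triphosphorylated RNA and the G-ended oligonucleotide imDNA, CXCL10 stays normal while viability falls and a global translational shutdown suppresses IFN-β. The trigger and the escape are unexplained. I cannot assume that mouse macrophages do the same, so I will treat it as a risk and test for it.

First, I will put an MTT assay at 20 hours into every experiment. Next, I will compare the change in interferon protein with the change in its mRNA. If they fall in proportion and viability is normal, I will start with signalling, transcription or mRNA stability.

If protein falls and mRNA does not, I need translation measured directly. My starting recipe, which may need adjusting for these cells, is 1 µg/ml puromycin for 10 minutes at 6 hours, followed by an anti-puromycin blot normalized to total protein staining. I need untreated cells, RNA plus test oligonucleotide, RNA plus a T-ended control, and cycloheximide to show what shutdown looks like. Normal eIF2α and S6 phosphorylation would not let me skip this.

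With normal incorporation and viability, I would examine retention, protein stability, assay interference or interferon-specific translation. If both cytokines fall with translation, I would call it general toxicity and try a lower dose or another batch.

A puromycin blot says nothing about individual transcripts. If we needed to claim that CXCL10 escapes, I would add 100 µg/ml cycloheximide at 8 hours, ultracentrifuge cytosolic lysate on a 10–50% sucrose gradient and trace absorbance at 254 nm. After spiking four fractions with 1 ng/ml Gaussia luciferase RNA, I would use RT-qPCR on endogenous transcripts. Escape would mean polysome loss, with interferon mRNA lighter and CXCL10 mRNA heavier than in the control.

I will withhold the word "specific" until viability and global translation are shown to be intact.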